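When does an unmarked cell count as a negative?

In developing mouse cortex, neurons projecting to lower brain regions are identified with injected dye, and the rest are often assigned to another class. Small injections miss the earliest-born neurons, so these are classified by default, which can reverse the apparent birth order.

In newly injured mouse hearts, a fluorescent reporter misses most fibroblasts that already contain an activation protein, probably because it lags behind. The dark fraction therefore holds many activated cells. In both cases, a tool's reach is mistaken for a population's size.

**Exercise.**

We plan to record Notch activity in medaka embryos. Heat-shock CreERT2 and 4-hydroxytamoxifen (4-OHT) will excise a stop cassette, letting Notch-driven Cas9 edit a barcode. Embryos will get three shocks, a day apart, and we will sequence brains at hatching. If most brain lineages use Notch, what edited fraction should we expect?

**Solution.** The readout requires a preliminary step to succeed in every cell, and wherever it fails, positives pass for negatives. Excision corresponds to dye uptake or reporter onset, and intact barcodes to unmarked cells. Suspect a low fraction that understates Notch use.

In zebrafish, limited evidence puts editing near a fifth after one shock and little higher after three, probably because each supplies CreERT2 briefly. An early shock plus 16 short pulses gives about four fifths without detectable extra deaths, although deletions grow.

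Medaka need a pilot. Shock during gastrulation and keep embryos in 10 µM 4-OHT. Later, cycle them singly in PCR tubes, starting from the zebrafish settings: 16 rounds of 25 minutes at 37°C and 45 at 28.5°C. Compare editing and survival with three-shock siblings before choosing.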